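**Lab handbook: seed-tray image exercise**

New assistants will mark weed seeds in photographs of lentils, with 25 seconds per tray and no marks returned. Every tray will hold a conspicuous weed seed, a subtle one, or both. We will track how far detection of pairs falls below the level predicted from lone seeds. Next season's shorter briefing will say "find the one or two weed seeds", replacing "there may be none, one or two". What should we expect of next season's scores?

1. **Compare lone-seed accuracy before interpreting any change in the score.** The score could rise with no loss on pairs. In timed T-among-L searches without feedback or empty displays, students promised a target find more lone targets and about as many pairs, which enlarges their shortfall. Wording is the likely, unconfirmed cause. For seed trays, treat this as a risk to test.

2. **Keep the components.** Multiply the conspicuous and subtle lone-seed hit rates, then subtract the proportion of pairs fully found. The final number alone hides which side changed.

3. **Randomise the briefings within one intake, using identical trays.** Comparing seasons changes the people as well as the words.

4. **Log false marks and time spent on misses, counting timeouts as 25 seconds.** Longer searches, a higher baseline and similar pair accuracy show that the score depends on the briefing. More hits and false marks without extra time suggest readier marking of doubtful seeds.

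5. **Adopt one briefing for all seasons being compared.** Choose the one that matches expectations at the bench, and file its exact text with the scores.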